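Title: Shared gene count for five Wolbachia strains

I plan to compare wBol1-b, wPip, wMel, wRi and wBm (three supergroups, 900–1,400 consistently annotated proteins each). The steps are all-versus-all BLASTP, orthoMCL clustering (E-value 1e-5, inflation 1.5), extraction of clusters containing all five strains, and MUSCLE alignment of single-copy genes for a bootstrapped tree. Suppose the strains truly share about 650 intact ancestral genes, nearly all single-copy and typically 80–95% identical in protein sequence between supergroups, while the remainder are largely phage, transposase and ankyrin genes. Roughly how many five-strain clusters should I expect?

Following the 650 genes through your pipeline, the first place to lose one is before BLAST. A gene that is missed, broken by a sequencing error or left in an assembly gap in just one strain drops out of the five-strain set. Consistent annotation removes much of this risk, and gaps mostly fall in repeats. Even an independent loss of 0.5% per genome would cost only about 16 clusters. The search itself should lose almost nothing, since proteins at 80–95% identity pass 1e-5 by a huge margin unless they are very short or of low complexity.

Clustering could then split true families or merge distinct ones, so the count might depend on the program and inflation value. To shift it materially, though, this would have to affect dozens of families. A single-copy gene at these identities forms a tight group of five reciprocal best hits, with much weaker links to ancient paralogues, and inflation of 1.5 is very unlikely to break it. Even the more distant wBm should stay attached. A few related families may merge, but the settings will mainly affect the ankyrin, phage and transposase groups.

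Those accessory genes could also add clusters at extraction, because shared domains can link proteins that are not true orthologues. Each such cluster needs a member from all five strains, however, and wBm lacks prophage WO and has few ankyrin genes or intact transposases. Additions should therefore be few, and your single-copy filter will remove many of them before alignment.

You should expect about 650 five-strain clusters, with roughly 620–680 being unsurprising. Nearly all will be single-copy, leaving around 600 or a little more for MUSCLE and the tree. The plan is sound as it stands.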